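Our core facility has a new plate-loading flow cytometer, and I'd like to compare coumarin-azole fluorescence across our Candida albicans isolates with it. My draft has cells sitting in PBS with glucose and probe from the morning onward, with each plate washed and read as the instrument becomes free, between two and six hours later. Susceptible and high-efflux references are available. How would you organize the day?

Load the cells while they grow in YPAD, saving PBS for the final washes. Rhodamine-style buffer loading can leave even susceptible cells unstained by this azole, whether or not glucose is present. Stagger additions so every plate gets the same exposure, initially 1 µM for two hours. The probe is pharmacologically active, and plates left longer may brighten artificially, probably through membrane leakage. This advice rests on limited microscopy, so run a cytometer time course first, stop before any sharp climb, and require a clearly stained susceptible reference on every plate.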